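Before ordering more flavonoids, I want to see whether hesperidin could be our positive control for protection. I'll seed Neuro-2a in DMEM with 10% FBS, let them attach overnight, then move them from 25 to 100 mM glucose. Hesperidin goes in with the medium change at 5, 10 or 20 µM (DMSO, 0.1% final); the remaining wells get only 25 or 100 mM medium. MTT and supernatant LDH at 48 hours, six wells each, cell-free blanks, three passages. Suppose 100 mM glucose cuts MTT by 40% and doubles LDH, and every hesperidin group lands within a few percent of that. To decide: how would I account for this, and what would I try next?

MTT reports the reducing activity of the cells in a well, and supernatant LDH reports membrane rupture. A 40% fall in one with a doubling of the other means real injury, with plenty of room to see rescue. Hesperidin carries a bulky rutinose sugar and crosses membranes poorly. In animals, gut bacteria release the more permeable hesperetin, a step that this culture largely lacks.

Only the hesperidin wells contain DMSO, so could solvent injury be hiding protection? Neuro-2a generally tolerates 0.1% well, and the damage would have to cancel the benefit almost exactly at all three doses, in both assays. That is too unlikely to change the reading. Hesperidin at 5 to 20 µM, added with the glucose, does not protect these cells and won't serve as our positive control.

Poor entry is a likely explanation. Another is that it has too little time to induce antioxidant defences. The extra glucose also adds roughly 75 mOsm, so some of the injury may be of a kind that an antioxidant cannot prevent.

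Next I'll compare hesperetin with hesperidin at the same doses, with and without overnight pretreatment, with DMSO matched throughout. I'll try roughly 1 to 2 mM N-acetylcysteine as another candidate control, washing it out before MTT because it reduces the dye. Wells with 25 mM glucose plus 75 mM mannitol will show how much injury is osmotic. The larger flavonoid order can wait until something rescues both readouts.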